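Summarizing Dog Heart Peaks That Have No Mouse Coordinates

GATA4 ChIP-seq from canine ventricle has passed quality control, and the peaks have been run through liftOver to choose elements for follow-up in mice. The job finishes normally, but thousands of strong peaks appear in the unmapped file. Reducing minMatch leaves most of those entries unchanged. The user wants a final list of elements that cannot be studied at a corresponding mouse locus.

Query an independent multispecies alignment, and list a peak as non-alignable only if it fails there as well as in liftOver. An unmapped list that stops shrinking does not establish absence from the mouse genome. The threshold controls how much of an interval must map, and cannot supply matches that the chain-building pipeline missed or discarded.

To fix the list, obtain Ensembl's mammalian EPO alignment and reconcile the dog and mouse assembly versions with yours. An alignment made from your existing chains will add little. Keep the liftOver placements at minMatch 0.1, then test every peak in EPO, accepting one or more dog bases aligned to mouse bases. Retain candidates placed by either source. Even if EPO maps no more peaks overall, it can recover many that the chains lack.

Before committing to a rescued candidate, inspect the order of its flanking genes, because some added placements may be false. Also check agreement between shared placements and try a higher aligned-base minimum. Head the remaining list "not alignable by either method."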